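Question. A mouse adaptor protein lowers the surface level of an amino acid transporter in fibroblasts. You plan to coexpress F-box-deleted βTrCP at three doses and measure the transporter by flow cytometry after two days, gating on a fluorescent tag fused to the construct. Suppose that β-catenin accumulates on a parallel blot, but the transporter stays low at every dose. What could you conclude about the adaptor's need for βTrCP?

Model answer. Poor transfection would not explain the result, since only cells containing the construct are scored.

The weakness is that an inhibitor's success in one assay is being used to interpret its failure in another. A defective competitor need not block everything that the normal protein does. β-catenin shows that this one works on β-catenin, so calling the transporter's removal independent of βTrCP could dismiss a real requirement.

The result is therefore inconclusive. With HIV-1 Vpu in human cells, this construct can rescue one substrate yet fail on another dependent target at all tested doses. The cause is unknown and the evidence narrow, so in mouse fibroblasts this is a suspicion to test.

I would knock out both βTrCP paralogs, verify every allele, and restore each separately, since an adaptor may favour one. If βTrCP is required, the ratio of surface transporter without adaptor to that with it should approach one in the knockout and rise with the relevant add-back. I would also compare the adaptor with a ligase-binding mutant, if available, in every line. Their difference should disappear in the knockout, provided that the mutation disturbs no other relevant partner.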